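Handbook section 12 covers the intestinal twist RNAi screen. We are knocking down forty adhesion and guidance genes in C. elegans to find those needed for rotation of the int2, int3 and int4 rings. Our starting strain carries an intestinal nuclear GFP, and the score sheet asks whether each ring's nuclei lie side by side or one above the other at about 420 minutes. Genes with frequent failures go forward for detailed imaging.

1. Screen with intestinal and general membrane reporters in different colours. Unrotated rings can have dorsal and ventral nuclei, so severe defects may never reach follow-up.
2. Reslice each ring transversely. The ventral neurons and the hypodermis between the dorsal muscles provide your midlines.
3. Score rotation only when both cell boundaries have shifted the same way, leaving dorsal and ventral cells. Boundaries remaining near the midlines mean failure.
4. Track left and right cells from before 340 minutes, because backward rotation also yields a dorsal/ventral pair.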